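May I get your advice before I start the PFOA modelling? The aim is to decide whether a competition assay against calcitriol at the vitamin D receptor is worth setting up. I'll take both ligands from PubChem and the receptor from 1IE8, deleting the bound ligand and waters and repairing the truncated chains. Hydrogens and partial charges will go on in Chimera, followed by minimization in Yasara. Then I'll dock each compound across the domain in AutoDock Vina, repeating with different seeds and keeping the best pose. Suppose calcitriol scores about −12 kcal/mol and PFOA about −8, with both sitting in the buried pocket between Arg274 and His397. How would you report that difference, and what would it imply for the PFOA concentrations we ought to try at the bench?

Vina searches for poses and ranks them with an approximate function that largely rewards shape fit, hydrophobic contact and hydrogen bonds. Could your preparation have sent the ligands to a spurious site? That would worry me if they ended up in a surface groove or against a rebuilt segment. But Arg274 and His397 anchor calcitriol's hydroxyls in the real pocket, and calcitriol returns there in a domain-wide search, so I'm comfortable with the location.

Now, 4 kcal/mol would nominally mean roughly a thousandfold difference in affinity. Vina can easily be off by 2 kcal/mol, or about thirtyfold, so that only sets a loose scale. I'd report both scores with their spread across seeds, and say that PFOA is predicted to fit the same pocket considerably more weakly than calcitriol.

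That makes the competition assay worth setting up, with PFOA in large excess. Keep labelled calcitriol near its Kd, around 1 nM or below, and run PFOA in half-log steps from about 10 nM to 100 µM, with unlabelled calcitriol as the positive control.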